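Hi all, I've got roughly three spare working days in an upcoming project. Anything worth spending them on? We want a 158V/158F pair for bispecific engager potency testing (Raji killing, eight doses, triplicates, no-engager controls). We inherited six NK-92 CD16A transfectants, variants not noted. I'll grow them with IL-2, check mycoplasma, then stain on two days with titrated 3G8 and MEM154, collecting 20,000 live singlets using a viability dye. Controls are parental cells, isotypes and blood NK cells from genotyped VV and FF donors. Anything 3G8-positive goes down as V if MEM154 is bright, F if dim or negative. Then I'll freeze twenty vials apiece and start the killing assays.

Picture the finished experiment, with your V line responding to less engager than your F line, just as everyone expects. Would anything else give that result? Dead cells and nonspecific staining are covered by the viability dye, isotypes and parental cells, and staining on two days guards against a bad run. The no-engager wells will reveal differences in background killing. The donors will show that MEM154 distinguishes the alleles at the receptor levels found on blood NK cells.

Your transfectants need not have those levels, however. MEM154 brightness depends on both the allele and the amount of CD16, and your rule treats 3G8 only as positive or negative. A V line with low expression could therefore be dim and go down as F. It might also kill less well because it has fewer receptors, so you would get the expected potency difference from two V lines, with nothing to make you suspicious. If the pair instead performed identically, you might conclude that the engager is indifferent to the allele, when you had either compared V with V or let extra receptor on the F line compensate for weaker binding.

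Reading MEM154 relative to 3G8 would help, and you will already have the data. Still, these are undocumented constructs, and CD16A transgenes sometimes carry other changes, such as a mutation that prevents shedding, which neither stain would identify. Sequence settles both questions cheaply, before you have filled a freezer with labelled vials.

I would use the spare days to amplify and Sanger sequence the transgene coding region from all six lines, using exon-junction or vector primers so that the endogenous gene isn't read by mistake. Assign V and F from the sequence, setting aside mixed lines and any with unmatched extra mutations. Then choose the pair with the closest 3G8 intensities, sorting to a common window if none is close. If only one allele turns up, obtain the other before starting the killing assays.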